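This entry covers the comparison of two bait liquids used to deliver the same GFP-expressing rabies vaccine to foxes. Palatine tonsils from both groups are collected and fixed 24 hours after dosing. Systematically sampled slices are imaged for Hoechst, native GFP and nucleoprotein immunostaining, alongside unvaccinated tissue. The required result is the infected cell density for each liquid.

1. Confirm the collection time. From day 2, nucleoprotein-rich cells can lack GFP, so later samples require scoring by nucleoprotein. These are 24-hour samples, in which the markers coincide, and ordinary GFP counting is appropriate.
2. Set the green threshold on unvaccinated tissue, because tonsils have some autofluorescence.
3. Count nucleated GFP-positive cells using identical settings, so that the groups remain comparable.
4. Divide by all surveyed tissue volume, because omitting negative fields inflates density.
5. Compare the liquids using one value per fox, since slices from one animal are not independent.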